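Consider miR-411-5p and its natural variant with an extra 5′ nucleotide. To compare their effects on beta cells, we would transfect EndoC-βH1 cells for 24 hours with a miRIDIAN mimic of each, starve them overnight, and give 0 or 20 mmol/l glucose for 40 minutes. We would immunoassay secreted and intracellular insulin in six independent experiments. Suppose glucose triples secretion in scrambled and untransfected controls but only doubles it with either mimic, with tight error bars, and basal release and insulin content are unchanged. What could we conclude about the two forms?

We first ask what the extra nucleotide changes. A microRNA recognises targets mainly through its seed, nucleotides 2 to 8, so an addition at the 5′ end shifts that seed by one position and can alter which transcripts are repressed.

With such similar molecules, we might wonder whether each transfection really raises the intended form. Mimics, however, are synthetic mature duplexes with defined ends. They bypass the Drosha and Dicer cleavages that generate 5′ variants, and Argonaute anchors the guide's 5′ end as supplied. Each should therefore deliver its own form in large excess over the endogenous pool, and we have little reason to expect one to turn into the other.

The scrambled control matches untransfected cells, so transfection itself does not explain the loss of response. With basal release unchanged, a fall from threefold to twofold means about a third less insulin secreted at high glucose, or half the glucose-induced increment. Normal insulin content points to a defect in glucose sensing or exocytosis, with stores intact. Depolarising the cells with potassium chloride would help locate that step, and RNA sequencing would show whether the two forms act through shared or different targets.

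We conclude that, when overexpressed, both forms impair glucose-stimulated insulin secretion to a similar degree, and that the extra nucleotide makes no detectable difference to this outcome.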